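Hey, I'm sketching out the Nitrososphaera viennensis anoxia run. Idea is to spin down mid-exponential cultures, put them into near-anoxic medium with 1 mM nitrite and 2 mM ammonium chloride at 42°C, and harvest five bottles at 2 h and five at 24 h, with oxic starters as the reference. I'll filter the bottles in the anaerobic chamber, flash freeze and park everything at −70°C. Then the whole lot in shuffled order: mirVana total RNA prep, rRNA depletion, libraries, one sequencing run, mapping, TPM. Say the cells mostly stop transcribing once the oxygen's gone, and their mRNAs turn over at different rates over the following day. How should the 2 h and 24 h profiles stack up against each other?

Let's draw each transcript as a decay curve starting when the oxygen runs out. For illustration, we take two equally abundant messages with half-lives of 2 h and 12 h. At 2 h, we have 50% and 89% left, less than a twofold gap. At 24 h, we have about 0.02% and 25%, a thousandfold gap. The real half-lives may be shorter, but unequal decay keeps reshaping the pool until residual transcription sets a floor.

Now we convert to TPM, which makes every library sum to a million. The overall loss of mRNA disappears from view, and anything decaying more slowly than the pool rises in TPM even as its copies per cell fall. That effect can be large, so we should read a rise as relative persistence unless we have separate evidence of induction.

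Could extraction or library preparation create the same pattern by degrading RNA? To do so, it would have to hit the 24 h bottles systematically harder. We filter anoxically, flash freeze, store at −70°C and process in shuffled order for one sequencing run, so handling losses should be shared or add scatter. Lower mRNA input at 24 h may increase duplicates and dropouts among rare transcripts, but it is unlikely to manufacture a large, consistent shift among well-covered genes.

So we expect the two time points to form distinct groups. The 2 h profiles should sit closer to the oxic starters, with the least stable messages already depleted. The 24 h profiles should lie further away, dominated by long-lived transcripts and any that are still being made, with many others low or undetectable. The plan should show that divergence as it stands. If we also want the absolute loss, we can add RNA spike-ins per counted cell before extraction.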